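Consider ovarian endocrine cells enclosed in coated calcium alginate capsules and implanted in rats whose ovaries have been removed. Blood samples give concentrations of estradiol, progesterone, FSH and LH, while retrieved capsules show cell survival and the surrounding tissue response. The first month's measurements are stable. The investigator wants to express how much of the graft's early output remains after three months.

The natural first move is to carry the early level forward, provided the cells live and gonadotropins stay low. Tracing each measurement to its source shows why this can fail.

Viability counts living cells without measuring their secretion. Progesterone can be made without the further steps that produce estradiol. FSH and LH reflect combined feedback, with inhibin possibly restraining FSH. None of these fixes the estradiol level, which can fall from about day 40-60 even in intact capsules with little fibrosis.

First, therefore, measure estradiol directly, alongside the other hormones, every week through day 90. This step matters most, particularly after day 60.

Second, each reading is graft contribution plus background. Estimate background from ovariectomized animals carrying empty capsules, and include ovary-intact animals to define normal levels. With treated mean T and empty-capsule mean C, the graft contributes T − C.

Third, if clearance is stable, that difference is proportional to secretion. Dividing late by early cancels the constant and gives the retained fraction:

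R = (T90 − C90)/(T30 − C30).

Unchanged output gives R near one.

Fourth, secretion depends on both cells and gel, so separating them requires varying the gel alone. Prepare otherwise identical calcium and strontium capsules, piloting the strontium chloride concentration for integrity, viability and secretion. Match the empty capsules to each, as strontium can affect bone. Compare R and individual animals' slopes after day 40.

Fifth, look for mineral in early and late explants, preferably with von Kossa. Deposits and decline restricted to calcium implicate the gel. Decline with both ions, or rising progesterone, calls for examining cell loss, oxygenation and luteinization.

The mechanism is unproven, and strontium's benefit rests on slim evidence limited to same-strain rat grafts over 90 days. Laboratories also differ, with uncoated subcutaneous calcium beads able to maintain output, so determine R for your own system.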